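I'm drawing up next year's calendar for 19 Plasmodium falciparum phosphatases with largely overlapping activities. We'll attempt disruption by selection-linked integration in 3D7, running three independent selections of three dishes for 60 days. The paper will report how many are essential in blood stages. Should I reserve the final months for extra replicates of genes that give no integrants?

Bad luck in a dish is the usual fear, but nine dishes already guard against it. My concern is that every unsuccessful attempt becomes a discovery. With many unremarkable cases and few special ones, even infrequent mistakes can dominate the discoveries. Some plant genotyping software invents variants across the many sites that never vary, probably because it ignores base quality.

Your equivalent of those sites is the dispensable majority. Roughly a sixth may fail, although that estimate is loose, so three apparent essentials could all be false. Extra replicates would inherit the same construct or locus problems.

Give those months, and more if needed, to independent genetics. Mark each failure "undetermined", search for verified published knockouts, and schedule DiCre excision for the remainder. Allow time to build the lines, confirm excision by PCR and compare about four cycles with mock treatment. Count a phosphatase as essential only if its confirmed loss stops multiplication.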